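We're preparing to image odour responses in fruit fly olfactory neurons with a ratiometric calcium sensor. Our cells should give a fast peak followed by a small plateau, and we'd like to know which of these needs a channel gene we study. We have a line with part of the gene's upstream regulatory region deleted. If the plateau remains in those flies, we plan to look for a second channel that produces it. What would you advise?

Record a verified null before searching for another channel. A regulatory deletion may leave enough expression to support your plateau. In C. elegans AFD neurons, a late CO2 response grows in a tax-2 promoter mutant but disappears from null recordings, with residual function the likely cause. That does not establish the same behaviour in flies, but it is a good reason to check your allele.

Put the same sensor into the null, the deletion line and wild type, and image them together with matched controls. Choose flies by genotype, keeping any that look faint. Fix separate windows for the peak and plateau, and calculate (response ratio − baseline ratio)/baseline ratio for each, so that the large peak cannot dominate the answer.

Compare resting brightness too. The worm null expresses its sensor weakly, which could hide a small response. If yours is dim and lacks the plateau, attenuate the light on wild type to match its signal at the same exposure, and accept the loss only if their plateau stays visible.

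Commit to the second-channel search if the plateau survives in the null.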